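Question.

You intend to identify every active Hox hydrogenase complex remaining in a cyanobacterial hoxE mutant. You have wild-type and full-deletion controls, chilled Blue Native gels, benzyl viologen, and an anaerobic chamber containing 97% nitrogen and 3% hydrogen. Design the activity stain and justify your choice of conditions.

Model answer. An exhaustive search must accommodate its least responsive target, since conditions adequate for robust targets can reduce others to background. Thus an impaired CRISPR defence can reject plasmids yet show no protection against phage, probably because repeated infection masks it. Here the restrictive condition would be dilute hydrogen, and complexes needing more would be wrongly listed as missing from the mutant.

Chamber gas can mask even a major Hox form, so the inventory requires 100% hydrogen. Seal an equally loaded gel in anoxic buffer with 1 mM benzyl viologen, flush at a safely vented station, and keep it under pure hydrogen until no additional bands develop. Stain a matched duplicate in chamber gas solely for comparison. Identify all pure-hydrogen bands absent from the full deletion by mass spectrometry.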